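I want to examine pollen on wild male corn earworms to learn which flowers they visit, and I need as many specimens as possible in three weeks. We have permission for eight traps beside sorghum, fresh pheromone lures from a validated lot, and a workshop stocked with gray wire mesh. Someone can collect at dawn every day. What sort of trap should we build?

Weak bait is the usual fear, but fresh lures from a validated lot should dispose of it.

I'd think instead about how the thing holding the bait will look. An animal drawn in by smell may finish its approach by sight, so a device that blends into its surroundings can lose visitors that the scent has already attracted. Gray mesh beside dark sorghum is such a device. You would collect fewer males, and could miss the rarer pollen types.

Earworm males appear to use brightness contrast even at night, so build wire cones with removable collectors and wrap the outside of both parts in white cheesecloth. Yellow also works well. Fasten the wraps separately, leave the entrance and funnel open, and hang the lure at the center of the entrance, clear of leaves.

The improvement ranges from under one and a half times the bare catch to severalfold, for unknown reasons, so plan on the low end. For the first few nights, run four wrapped and bare pairs with identical lures, swapping positions nightly. Compare each trap's share of its pair's catch, and wrap the rest if the gain holds.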